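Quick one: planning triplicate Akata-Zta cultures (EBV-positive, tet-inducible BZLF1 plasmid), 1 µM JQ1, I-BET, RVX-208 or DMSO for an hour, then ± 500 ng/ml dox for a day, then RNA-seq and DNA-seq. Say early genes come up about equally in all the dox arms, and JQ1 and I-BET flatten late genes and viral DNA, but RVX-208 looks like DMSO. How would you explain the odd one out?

Let's start with what we are counting. Early RNA tells us that dox-induced Zta is working, viral DNA reads report genome amplification, and late RNA largely depends on that amplification. Equal early induction with flat DNA and late genes puts the JQ1 and I-BET block at or near replication, and argues against failed induction or general poisoning.

Could RVX-208 be blocking too, with something hiding it? Latent episomes contribute viral reads, and the plasmid contributes BZLF1 reads, but both are present in every arm. They cannot produce a dox-dependent, genome-wide rise along with late transcripts, so replication really is proceeding.

Now we draw the two bromodomains of a BET protein. JQ1 and I-BET bind both tightly. RVX-208 prefers the second, BD2, and at 1 µM should leave BD1 largely free. Since BD1 does much of the chromatin anchoring, the protein can keep working.

But what would we see if RVX-208 engaged neither domain adequately? We would also see a copy of DMSO. That is a real possibility, since it is a weaker compound whose cellular effects often need roughly several to tens of micromolar, so BD2 occupancy may be only partial.

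Our likeliest explanation is therefore that RVX-208 spares BD1, leaving enough BET function for lytic replication and hence late expression. That fits BD1 dependence, although it doesn't establish that BD2 is dispensable. To separate domain preference from potency, we would compare potent BD1-selective and BD2-selective inhibitors with confirmed cellular engagement, expecting the BD1 inhibitor to resemble JQ1.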